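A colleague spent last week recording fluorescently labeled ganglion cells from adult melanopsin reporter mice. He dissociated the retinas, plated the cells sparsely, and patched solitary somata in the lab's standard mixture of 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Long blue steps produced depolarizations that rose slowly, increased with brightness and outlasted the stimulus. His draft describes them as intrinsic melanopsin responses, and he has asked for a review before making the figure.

A hasty verdict that his blockade was inadequate would send him back to the rig for nothing. That objection belongs to intact retina, where cones still contact OFF bipolar cells and those cells still contact ganglion cells. There, his mixture can leave a sustained hyperpolarization and an offset burst, which the GluK1 antagonist ACET largely removes at 1 μM. The effect is not found consistently across laboratories and may escape population spike recordings, so anyone using flat mounts should test for it by comparing voltage with and without ACET.

He recorded solitary, dissociated cells. They have no bipolar input to escape blockade and no coupled neighbors to relay a signal. The sign, slow time course and intensity dependence of their responses also fit melanopsin.

His interpretation stands, and no further antagonist is needed. For the figure, he should show a representative trace, including its recovery, and plot the change from baseline over the last five seconds of each step against intensity, measuring beneath any spikes.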